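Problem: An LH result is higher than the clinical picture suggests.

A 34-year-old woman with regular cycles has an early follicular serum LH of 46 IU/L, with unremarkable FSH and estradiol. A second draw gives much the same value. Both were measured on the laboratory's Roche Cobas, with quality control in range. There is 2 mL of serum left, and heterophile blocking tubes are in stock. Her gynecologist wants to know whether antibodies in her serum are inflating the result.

Blocking tubes can themselves raise LH on the Beckman Access/DxI assay, sometimes many times over. The suspected cause is an interaction between mouse antibodies in the blocker and goat anti-mouse complexes on that assay's particles. This serum is being measured on a Cobas, which uses streptavidin-coated particles and whose LH results are ordinarily little affected by the treatment. Carry out the usual blocking comparison.

1. Confirm in the current assay insert that there are no anti-mouse components.
2. Split the serum. Leave one aliquot untreated, and treat the other using the volume and incubation time in the tube instructions.
3. Prepare several interference-free sera in the same way. These routine controls show whether your particular tube product suits the assay.
4. Measure all aliquots in one run, and estimate the coefficient of variation (CV) from replicates at similar concentrations.
5. Divide each treated result by its untreated partner. Flag changes larger than about 2.8 × CV. If the CV is 3%, for example, flag ratios outside roughly 0.92 to 1.08.
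6. Check that the controls are steady, and then read the patient's ratio. A clear fall supports heterophile interference. In that case, tell the gynecologist that the original LH is unreliable, and obtain a result from untreated serum by another method. Blocking may be incomplete, so the treated value serves only as evidence of interference.
7. If the value does not fall, report that blocking did not demonstrate interference. No blocker neutralizes every interfering antibody, so a result that still conflicts with the clinical findings should also be checked on another platform.

There is no need to run treated aliquots on two analyzers before interpreting this test. The ordinary comparison on the Cobas is the right first step.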